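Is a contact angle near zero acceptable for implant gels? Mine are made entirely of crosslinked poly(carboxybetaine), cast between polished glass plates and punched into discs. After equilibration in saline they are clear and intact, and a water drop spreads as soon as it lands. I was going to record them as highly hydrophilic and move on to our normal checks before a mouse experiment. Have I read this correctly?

The usual approach takes complete wetting as good news, which can mislead when a brush has been grown from a moderately wettable gel. There it may reflect a rough, micrometre layer that aggravates fibrosis. Your discs are zwitterionic throughout and were moulded against polished glass, with no brush grown afterwards. Spreading is simply what this material should do, so your reading is right. Record them as highly hydrophilic, finish your normal residual monomer, sterility, and endotoxin checks, and assess fibrosis by histology against controls as usual.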